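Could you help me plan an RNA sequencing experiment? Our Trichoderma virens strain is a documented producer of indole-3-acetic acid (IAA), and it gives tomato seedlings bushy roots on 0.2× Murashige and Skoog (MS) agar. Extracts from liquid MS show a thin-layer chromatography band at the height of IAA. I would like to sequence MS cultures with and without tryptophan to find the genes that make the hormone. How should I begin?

A gene list made now could attribute IAA synthesis to cultures that make no detectable IAA. Documented producers can test negative in dilute MS despite added tryptophan and a clear root response. T. virens can also make a different compound there that runs at IAA's height.

First, grow the strain in your liquid MS and in potato dextrose broth. After two days, split each into fresh medium with or without 10 mM tryptophan for two more. Carry sterile blanks and IAA-spiked medium through your extraction.

Next, rerun the chromatography, spray with van Urk and Salkowski reagents (1:3), and heat for seven minutes at 90°C. Your band should share the standard's colour and grow with tryptophan. Reject it if the colour differs or it fades.

Then give DR5::GUS Arabidopsis each extract for 24 hours, comparing staining with solvent and IAA controls.

If MS passes, confirm by mass spectrometry and sequence as planned. If only broth passes, seek your genes in broth. Their relevance to tomato branching would remain unproven, although living roots might induce production.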